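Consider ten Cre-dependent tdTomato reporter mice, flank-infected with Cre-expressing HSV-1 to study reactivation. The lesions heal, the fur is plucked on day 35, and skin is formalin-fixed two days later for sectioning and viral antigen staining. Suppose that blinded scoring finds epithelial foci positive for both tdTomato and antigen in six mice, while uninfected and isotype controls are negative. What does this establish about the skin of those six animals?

My first concern is that tdTomato records history. A cell that survived the original infection could still be red on day 37, and although mouse epidermis turns over in roughly one to two weeks, a labelled stem cell could maintain a red patch indefinitely. Red fluorescence alone therefore cannot date an infection.

These foci also contain antigen, however, which runs on a different clock. Acute skin infection usually clears by roughly day 10, leaving nearly four weeks for viral protein to be degraded, diluted by division and shed. Even with a generous two-day half-life, only about one ten-thousandth would remain. Descendants inherit the recombined reporter without any supply of viral protein, so old clones are a poor explanation for double-positive foci.

I also wonder whether two days is long enough. Allowing roughly a day for neuronal reactivation, several hours for transport along a centimetre or two of axon, and 6 to 12 hours for epithelial antigen and reporter expression, small foci are feasible. The timing could miss slower recurrences in the other four mice, but it does not undermine the positives.

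I would conclude that those six animals had current or very recent HSV-1 infection of the skin epithelium after healing, most plausibly recurrence from latently infected ganglia. That does not date the label in each red cell. Showing that plucking caused the recurrence would require infected, unplucked mice, and showing infectious virus would require culture of unfixed tissue.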